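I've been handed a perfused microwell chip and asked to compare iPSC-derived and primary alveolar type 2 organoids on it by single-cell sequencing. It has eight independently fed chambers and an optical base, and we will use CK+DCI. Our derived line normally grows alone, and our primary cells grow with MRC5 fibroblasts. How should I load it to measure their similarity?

Identical chambers invite identical loading, but these cells come from different routines. Any single setting tends to flatter the candidate already at home in it. Choosing DNA strands for sensors at just one temperature can reject a good binder, probably because it is already folded there and has no movement to report.

For me, the risky settings are fibroblasts and time. In static Matrigel, MRC5 makes derived cells lose SFTPC within a week, with some becoming KRT17-positive. I don't know whether flow changes this, but I suspect that universal coculture would understate the similarity.

I'll keep the derived cells in feeder-free chambers, with no medium passing over from the cocultures. Primary cells and MRC5 will go in about 21 days before capture, and derived cells about seven. First I'll run a pilot to adjust those dates for equal confluence on the chip, including a week with and without MRC5 to check SFTPC and KRT17 under flow.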